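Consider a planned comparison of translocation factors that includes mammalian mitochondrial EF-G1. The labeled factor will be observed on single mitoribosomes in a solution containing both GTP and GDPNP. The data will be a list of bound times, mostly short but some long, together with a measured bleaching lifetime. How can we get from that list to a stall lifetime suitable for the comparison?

At GDPNP:GTP ratio r, let a fraction f(r) of visits stall. Approximating normal and stalled release as exponentials with rates a and k(r), and including bleaching at rate b, the probability that a signal outlasts time t is

S(t) = [1 − f(r)] exp[−(a + b)t] + f(r) exp[−(k(r) + b)t].

Completed events contribute −dS/dt to the likelihood, and events cut off by the recording contribute S(t). The stall lifetime is 1/k(r). A large b masks changes in k, so bleaching must be slow.

If stalls end independently of free nucleotide, k is constant. A single ratio supplies just one value of k and cannot test this. For labeled EF-G on E. coli ribosomes, the lifetime can rise severalfold with r. For the mitochondrial factor, that is a risk to check.

Therefore, measure two stall-rich ratios, such as 1:2 and 3:1, at equal total nucleotide and illumination. Fix a from GTP-only data, leave each f free, and compare maximum likelihoods with shared and separate k. Carry one lifetime forward, for that range, only if sharing fits well and k greatly exceeds b. If lifetimes differ, list each with both concentrations.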